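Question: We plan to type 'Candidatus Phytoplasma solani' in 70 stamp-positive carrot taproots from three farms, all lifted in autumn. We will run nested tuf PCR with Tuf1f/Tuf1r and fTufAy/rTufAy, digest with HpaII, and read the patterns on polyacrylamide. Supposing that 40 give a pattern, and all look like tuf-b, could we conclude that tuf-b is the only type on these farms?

Best answer: Your claim would cover every infection, while your evidence would cover those that one assay can amplify and tell apart. Whenever known positives drop out of a typing test, the remainder may be unrepresentative. And when a test gives two types the same signature, both get the familiar name.

Here, 30 infected carrots would have no type, and any tuf-d among the other 40 would pass as tuf-b. You could report uniformity in a mixed population, or even name the wrong dominant type.

In beet taproots, these primers can fail on nearly half of stamp positives, for unknown reasons, and a second system recovers most of them. That rescue needs checking in carrot. Take the original extracts of all weak or negative samples, amplify with fusAF1/tufBR1, and follow with a semi-nested round of fusAF2/tufBR1. If carrot behaves like beet, most should now give a band.

Then digest every product in separate reactions, with HpaII at 37°C and with TaiI at 65°C, which distinguishes tuf-d. Compare with references amplified by the same primers, and report any double failures as untyped.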